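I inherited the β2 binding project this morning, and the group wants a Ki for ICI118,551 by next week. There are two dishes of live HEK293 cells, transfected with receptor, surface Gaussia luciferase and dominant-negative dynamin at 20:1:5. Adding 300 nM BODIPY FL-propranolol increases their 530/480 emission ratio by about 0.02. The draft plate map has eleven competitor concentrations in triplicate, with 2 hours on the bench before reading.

My first thought was that the dynamin construct would hold surface receptor number steady. But it only blocks the way in, and receptors can still come out. My readout depends on how many are there as well as how many hold tracer. At bench temperature, I should expect low ICI118,551 concentrations to produce a hump above tracer alone, spoiling the fit. Externalization is only a possible explanation, but ice removes the hump.

So I will change the incubation to 2 hours on ice in HEPES-buffered saline. I need tracer-free, tracer-only and saturating-competitor wells. I will have the reader ready before adding 5 µM native coelenterazine, so the unwashed plate has little time to warm.

After background subtraction and normalization, I will examine the lowest doses. With my window, an extra 0.002 is already 10%, so replicates matter. Pinning the top at 100% would merely conceal trouble.

If the decline is monotonic, I will fit one site, expecting an IC50 around 10 nM. For Ki = IC50/(1 + 300 nM/Kd), I still need a cold Kd and a longer incubation to confirm equilibrium.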